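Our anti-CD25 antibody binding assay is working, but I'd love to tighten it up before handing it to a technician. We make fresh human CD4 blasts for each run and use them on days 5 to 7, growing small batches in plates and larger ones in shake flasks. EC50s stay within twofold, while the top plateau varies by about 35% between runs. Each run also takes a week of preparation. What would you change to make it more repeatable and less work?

I would make one large batch of blasts and freeze it in single-use vials. Your stable EC50 and shifting plateau most likely reflect different amounts of CD25 per cell, which varies with donor, harvest day and plate versus flask culture. Days of shaking can lower surface CD25 on CD4 blasts even with IL-2, so your flask batches may give the lower plateaus. This doesn't hold in every system, so check by sorting your past runs by format. A bank removes all three variables and the week of preparation.

Grow the cells in one format, preferably static flasks unless a split batch from one donor shows that shaking preserves CD25 intensity. Harvest on a fixed day, such as day 5, and freeze 5 to 10 million per vial in 10% DMSO for storage in liquid nitrogen. Compare fresh and thawed cells once with full curves, checking that CD25 survives well. Then fix the recovery time, perhaps one to two hours, along with cell number, staining time and temperature. Bank two or three donors separately, and overlap old and new lots before switching.

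Run a reference antibody curve on every plate and report the plateau and EC50 relative to it. Give the technician acceptance limits based on the first five or six runs, including viability above about 80%. If the plateau still wanders with banked cells, check the detection reagent lot and instrument settings, using calibration beads if you read by flow.

If primary cells aren't essential, a stable CD25-expressing line is easier still, though you should bridge it to the blasts first.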